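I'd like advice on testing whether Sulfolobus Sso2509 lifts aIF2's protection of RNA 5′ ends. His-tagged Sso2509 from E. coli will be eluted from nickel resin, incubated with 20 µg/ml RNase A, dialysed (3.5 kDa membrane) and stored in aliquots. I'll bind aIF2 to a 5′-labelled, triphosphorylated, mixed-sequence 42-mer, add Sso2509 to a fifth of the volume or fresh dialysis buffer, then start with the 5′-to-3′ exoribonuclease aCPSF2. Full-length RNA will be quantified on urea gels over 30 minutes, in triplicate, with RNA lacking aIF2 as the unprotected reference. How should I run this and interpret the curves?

Start by following the RNase A. It goes in after the nickel column, and at 13.7 kDa it stays inside a 3.5 kDa membrane with your Sso2509. Adding that preparation at a fifth of the volume gives up to about 4 µg/ml RNase A, roughly 0.3 µM, while fresh dialysis buffer contributes none. Nanograms per millilitre can degrade a labelled RNA, so even 99% inactivation would not make this safe. A hot assay is no reliable remedy, because the enzyme is robust and can cut during setup or after cooling.

Now follow the RNA. aIF2 covers the triphosphorylated 5′ end, leaving most of a mixed-sequence 42-mer open to cleavage after C and U. One cut removes a molecule from your full-length band, even if aIF2 still holds the labelled end. The label then appears in short fragments or runs off the gel, and your measurement scores this as lost protection.

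As planned, I would expect rapid loss of full-length RNA with the Sso2509 preparation, probably before aCPSF2 is added, whether or not Sso2509 does anything. Make a new batch without RNase A, removing bound RNA with high-salt washes and heparin or ion-exchange chromatography. If digestion is essential, do it on the nickel resin and wash extensively before elution. Either way, confirm that the final preparation leaves naked 42-mer intact for 30 minutes under assay conditions.

Then run RNA with and without aIF2, Sso2509 and aCPSF2 in all combinations, including an identically processed mock purification. Sample before starting, and inspect whole lanes. Protection has been lifted if Sso2509 shifts the aIF2 curve towards the unprotected reference only when aCPSF2 is present, without accelerating digestion of naked RNA, and the mock does nothing. A gel shift or filter-binding assay can then test whether aIF2 actually releases the RNA.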